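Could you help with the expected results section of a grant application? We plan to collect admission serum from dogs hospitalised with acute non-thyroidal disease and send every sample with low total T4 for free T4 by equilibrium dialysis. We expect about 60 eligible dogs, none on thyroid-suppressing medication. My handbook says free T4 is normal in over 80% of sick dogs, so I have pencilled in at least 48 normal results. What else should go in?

Promising 48 could leave you with nearly twice the number you actually get. The handbook counts dogs with normal total T4, whose free T4 is almost always normal, and you are excluding them.

For your subgroup, allow for roughly 40% to 97% normal, or about 24 to 58 dogs. The evidence is limited, and laboratories disagree for reasons not yet established, so check where yours falls.

1. Ask for its results in euthyroid dogs with low total T4 and similarly severe illness, using its current kit and reference interval.
2. If it has only pooled figures, estimate the normal proportion as 1 − f/t, where f and t are the fractions with low free and low total T4. This assumes that low free T4 occurs only with low total T4 and that high results are rare.
3. Pilot some sera, keeping to one laboratory and one thaw, because measurement conditions can greatly change the answer.
4. Confirm euthyroidism by retesting after recovery, two to four weeks after discharge. Low admission values do not establish hypothyroidism.
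5. Count one admission sample per dog and report an exact binomial interval.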